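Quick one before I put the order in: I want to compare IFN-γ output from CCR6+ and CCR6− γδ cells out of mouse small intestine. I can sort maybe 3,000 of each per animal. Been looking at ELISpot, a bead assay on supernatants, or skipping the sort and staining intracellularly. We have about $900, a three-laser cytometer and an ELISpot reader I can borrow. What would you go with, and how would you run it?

I'd sort and use ELISpot, which suits small numbers and fixes CCR6 identity before stimulation downregulates it. Order mouse IL-23 too: CCR6+ cells are largely γδ17, which in the small intestine make almost no IFN-γ with PMA/ionomycin unless primed. One kit and a small vial should fit your budget, but check sort fees.

1. Sort live CD45+ CD3+ TCRγδ+ cells into CCR6+ and CCR6− fractions from four or five mice. Strip the epithelium well, or intraepithelial cells will swamp the negatives.
2. Plate about 1,000 cells per well, giving each fraction an unstimulated, a PMA/ionomycin-only and a primed well.
3. Prime with IL-23 (40 ng/mL) for three hours, then add PMA (50 ng/mL) and ionomycin (750 ng/mL) for 18 hours, with splenocytes as a positive control.
4. Compare spots per 1,000 cells for each stimulus, paired by mouse.

Pilot one mouse to check spot density and that CCR6 survives digestion. Priming may not carry over to sorted cells in ELISpot, so stain unsorted cells alongside. Beads are better for the amount secreted, but weak samples may be undetectable. If sorting costs too much or ELISpot misses the response, stain intracellularly: label CCR6, prime, then add PMA/ionomycin and monensin for 3.5 hours.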